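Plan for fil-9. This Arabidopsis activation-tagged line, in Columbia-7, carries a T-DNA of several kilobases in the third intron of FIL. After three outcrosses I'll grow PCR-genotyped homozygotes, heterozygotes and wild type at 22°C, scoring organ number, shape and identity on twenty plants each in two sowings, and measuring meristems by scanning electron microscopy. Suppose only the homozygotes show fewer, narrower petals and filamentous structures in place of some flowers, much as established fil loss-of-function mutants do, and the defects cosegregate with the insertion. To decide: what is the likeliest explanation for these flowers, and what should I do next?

My first question is whether an intronic insertion would really disable FIL, since the T-DNA could be spliced out with the intron, leaving normal messenger RNA. For that to overturn a loss-of-function reading, enough would have to survive to support normal flowers, with something else causing the defects. Several kilobases of foreign DNA in a normally short Arabidopsis intron offer many opportunities for premature polyadenylation and faulty splicing, and the homozygotes look like known fil mutants. Some correct transcript may remain, but that bears on whether the allele is null or partial, rather than on whether function is reduced.

Because this is an activation tag, I also wonder whether its enhancers are driving FIL or a neighbouring gene. That should usually give a dominant or semidominant phenotype. Here the heterozygotes are normal, and an effect that needed two copies and also happened to mimic fil loss would be quite a coincidence.

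A second mutation is similarly unlikely. Three outcrosses and cosegregation argue strongly against an unlinked lesion. A tightly linked one could persist, but it would have to produce fil-like flowers while the insertion inside FIL itself did nothing.

I therefore think fil-9 is a recessive loss-of-function allele, with the T-DNA disrupting FIL expression. Next I would cross it to an established recessive fil mutant, alongside a wild-type control cross. I expect F1 plants carrying both mutant alleles to have mutant flowers, confirming allelism. I would also run RT-PCR on young inflorescences, using primers upstream of, across and downstream of the third intron, then sequence the products and quantify any correctly spliced transcript before calling the allele a null. Rescue with a genomic FIL construct would settle any remaining doubt.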